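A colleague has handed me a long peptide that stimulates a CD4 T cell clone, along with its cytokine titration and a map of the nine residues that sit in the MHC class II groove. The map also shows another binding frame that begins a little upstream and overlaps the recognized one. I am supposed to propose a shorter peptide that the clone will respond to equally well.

I'll keep four native residues before the core, through P-4, even where they overlap the other frame. Stopping at P-2 preserves the standard backbone contacts, but the outer residues can add severalfold to potency, and glycine spacers recover only part of that. Cutting them may cost more than any competition does. Because this default has narrow evidence behind it, I'll titrate P-4, P-3 and P-2 starts beside the parent, with matching C-termini and terminal chemistry. I'll go shorter only if EC50 and maximal response both survive repeated testing.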